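When an incidental trait raises a score, groups rich in that trait seem to excel at whatever the score is named for.

In visual search, people are scored on learning to ignore a location where distractions often appear. Highly distractible people have more interference to overcome, so they can earn higher scores without being better learners.

In network biology, disease genes seem unusually connected beside random genes. Some of that contrast belongs to the cellular jobs that they tend to do, and it usually shrinks against controls with similar jobs.

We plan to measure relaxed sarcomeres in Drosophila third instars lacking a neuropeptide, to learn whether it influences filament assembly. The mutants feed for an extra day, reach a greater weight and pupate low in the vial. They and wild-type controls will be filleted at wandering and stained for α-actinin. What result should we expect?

Again, the groups differ in a side trait capable of lifting the score, with size replacing distractibility or gene function. Bigger third instars can have longer sarcomeres, so the mutants may read long despite normal assembly. Results elsewhere are mixed, so test this as you go.

1. Plot sarcomere length against fibre length for VL3 in both genotypes.
2. Set a shared window, such as 400–500 µm, collecting better-matched larvae if overlap is poor.
3. Exclude Tubby animals, since that marker shortens sarcomeres.
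4. Compare larval means inside the window. A difference that disappears may reflect size alone.
5. If lengthening persists, measure crawling, as reduced contraction can cause it.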